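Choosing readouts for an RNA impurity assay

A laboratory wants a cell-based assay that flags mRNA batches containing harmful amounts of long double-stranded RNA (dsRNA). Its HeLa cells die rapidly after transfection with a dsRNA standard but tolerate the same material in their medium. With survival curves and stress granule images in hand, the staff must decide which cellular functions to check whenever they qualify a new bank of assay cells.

Qualify each bank for both PKR activity and endosomal signalling through TRIF, after confirming that your cells use both. PKR arrests translation, which depletes the short-lived caspase 8 inhibitor cFLIP. An otherwise almost harmless endosomal signal then becomes lethal. A bank that had lost this signal could pass a stress granule check yet understate a batch's toxicity.

To establish the requirement, transfect parental, PKR-null, TRIF-null and double-null cells, and follow them from 3 to 24 hours. Look for partial protection without TRIF and complete protection without both genes. Separately, pretreat for six hours with 20 µM chloroquine or 20 mM ammonium chloride, verifying that granules still form.

For routine qualification, check that 5 µg/ml poly I:C in the medium sends IRF-3 into the nucleus, and that it increases death when cycloheximide blocks translation. Include cycloheximide alone for comparison.

TLR3 is the inferred receptor, so delete it before naming it in the specification. Repeat the validation if you move beyond HeLa, because TLR3 and cFLIP levels vary.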